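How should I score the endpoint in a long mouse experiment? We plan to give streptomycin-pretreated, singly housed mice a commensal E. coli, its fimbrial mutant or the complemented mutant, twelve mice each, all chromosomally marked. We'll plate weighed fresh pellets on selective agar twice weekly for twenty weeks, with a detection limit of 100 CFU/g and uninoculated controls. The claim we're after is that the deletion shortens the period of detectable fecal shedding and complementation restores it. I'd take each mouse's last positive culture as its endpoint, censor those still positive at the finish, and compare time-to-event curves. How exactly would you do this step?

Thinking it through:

The first issue is what a negative plate means. A pellet weighs a few tens of milligrams, so 100 CFU/g corresponds to only two or three organisms in the whole pellet. Near that limit, cultures will flicker between positive and negative by chance. Scoring the first negative would end shedding too early, whereas the proposed last positive accommodates those gaps. Low-level carriage could continue unseen, but the claim concerns detectable shedding, so that does not invalidate it.

Timing is adequate. Twice-weekly sampling gives about forty observations and locates loss within three or four days, which is small against differences of weeks. Single housing removes exchange between cage mates and makes each mouse an independent unit. Reingestion of its own feces could prolong shedding, but that opportunity is shared by all groups. Chromosomal markers make false clearance through marker loss unlikely, and uninoculated controls check for resistant background flora and contamination.

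The end of follow-up needs slightly more thought. A last positive in week eight is backed by about twenty-four negatives, while one in week nineteen is backed by only two. This affects only mice near the detection limit at the finish and can be handled by a rule fixed beforehand. Twelve mice per group should resolve a large difference, although a modest one could be missed. If nearly all keep shedding, the curves will correctly show that shortening was not demonstrated within twenty weeks.

The proposed endpoint is very likely sound. Record the last positive, with loss occurring before the next sample, and count it as an event when at least three consecutive negatives follow through to the finish. Otherwise, censor at the last positive. Plot Kaplan-Meier curves and run two planned log-rank comparisons, mutant against parent and complemented strain against mutant, reporting effect sizes with confidence intervals. Restoration is supported if the complemented strain outlasts the mutant and approaches the parent.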